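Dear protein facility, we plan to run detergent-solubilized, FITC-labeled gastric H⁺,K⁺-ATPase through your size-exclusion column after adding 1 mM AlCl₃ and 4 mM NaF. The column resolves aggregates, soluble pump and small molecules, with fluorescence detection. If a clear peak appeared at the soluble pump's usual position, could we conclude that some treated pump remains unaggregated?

Leftover free dye is the usual worry, but your column separates it from the pump.

You are also detecting a treated sample through a label that the treatment can affect, which misleads whenever signal strength carries the conclusion. Aluminum fluoride can strongly quench FITC on this enzyme, apparently nonspecifically, so a fall in cuvette fluorescence cannot be read as a conformational change.

Your conclusion, however, rests on where a visible peak emerges. Quenching may well shrink that peak, but it cannot make aggregates elute as soluble protein, and you aren't asking what fraction survives. So yes, that result would show that some pump remains unaggregated. Send the sample as planned, and we will excite at 495 nm and read at 515 nm.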